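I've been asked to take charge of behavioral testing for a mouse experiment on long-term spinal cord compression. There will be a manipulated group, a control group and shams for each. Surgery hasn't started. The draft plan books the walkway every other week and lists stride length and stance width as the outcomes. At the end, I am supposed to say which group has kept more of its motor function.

What would I conclude from short, wide steps? They could mean weakness, but they could also mean that walking hurts. If the manipulation saves motor function while raising sensitivity, this plan could have me naming the wrong winner. Above all, I need a pain readout and motor tests that depend less on comfortable footing.

I'll attach sensory testing to the baseline and each fortnightly booking, shams included. The mice get an hour to acclimatize, then ten applications of a 0.4 g von Frey filament per paw. More than two baseline withdrawals removes a mouse from my pain analyses. I'll take the mean of three tail flicks too, or I could miss thermal changes that lead mechanical ones by weeks.

At the endpoint I'll film swimming at 25–30°C, since that largely removes paw loading. Speed is distance over time, counting only continuous swims with no wall touches.

It's tempting to run the rotarod throughout, but I might end up rehabilitating the mice. I don't know that it would happen, but I'll wait until the end anyway. They'll have five daily 30-minute sessions at low speed, followed by three trials ramping from 3.5 to 35 rpm, which I'll average. The cutoff is 500 seconds. Should all shams hit it, I'll need their swim speeds to detect any underlying difference.

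Could fewer withdrawals just mean feebler legs? I'll ask for rig time to record lumbar dorsal horn field potentials under anesthesia while stepping up sural nerve current. I want amplitudes as well as thresholds, because only the amplitudes may differ.

My ranking will come from rod and pool results relative to matched shams, with pain and gait written up separately. Bad gait in a hypersensitive group that performs better suggests guarding, and gait changes ahead of the expected motor onset would add to my suspicion. Bad gait with worse performance supports a real deficit. If sensitivity matches and the tests agree, gait can stand.

The evidence behind this is slim and confined to female mice, so I'll also record gait under a non-sedating analgesic.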